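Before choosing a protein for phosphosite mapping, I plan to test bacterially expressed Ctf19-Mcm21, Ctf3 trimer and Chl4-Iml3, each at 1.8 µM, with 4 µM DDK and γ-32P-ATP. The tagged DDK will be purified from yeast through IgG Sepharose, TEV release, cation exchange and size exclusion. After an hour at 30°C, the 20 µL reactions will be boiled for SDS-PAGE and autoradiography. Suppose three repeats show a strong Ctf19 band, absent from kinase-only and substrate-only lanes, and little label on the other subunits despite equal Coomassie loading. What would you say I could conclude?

Your kinase-only lane deals with DDK autophosphorylation, but wouldn't exclude a co-purifying yeast kinase acting on Ctf19. A contaminant would have to survive affinity capture, TEV release and two further columns, then outperform 4 µM DDK. That is possible but unlikely, and a kinase-dead preparation would be confirmation rather than a prerequisite.

The assay also assumes that recombinant substrates carry whatever the kinase recognises. DDK often favours sites next to an acidic residue or an existing phosphate, and bacterial proteins will lack yeast priming phosphorylation. This could hide sites on the other subunits, but doesn't weaken a positive result.

Finally, Ctf19 and Mcm21 are both about 43 kDa, so your assignment relies on their resolving on the gel. Similar masses needn't mean identical migration, but if the bands overlap, a tag-induced shift or the mapping itself will distinguish them.

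I'd conclude that Ctf19, within Ctf19-Mcm21, is the preferred in vitro DDK substrate among those tested, needs no priming, and is the right choice for mapping. Analyse the whole complex with and without DDK by mass spectrometry, then confirm sites with alanine mutants. Phosphorylation in cells remains to be shown, and the weakly labelled subunits could still be substrates there.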